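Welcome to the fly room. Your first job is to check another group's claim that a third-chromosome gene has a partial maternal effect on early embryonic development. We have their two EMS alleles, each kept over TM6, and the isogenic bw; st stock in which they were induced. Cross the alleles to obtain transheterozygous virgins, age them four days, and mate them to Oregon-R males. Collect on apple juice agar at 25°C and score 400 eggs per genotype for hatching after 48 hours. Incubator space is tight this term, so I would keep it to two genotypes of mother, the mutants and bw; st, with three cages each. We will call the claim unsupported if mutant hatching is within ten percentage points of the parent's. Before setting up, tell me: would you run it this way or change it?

The test depends on the two kinds of mother hatching equally well if the gene does nothing, so I would check what else differs between them.

Unrelated EMS hits are an obvious concern, but combining two independently induced alleles should complement most of them. TM6 can affect egg viability, but neither set of mothers carries it. Oregon-R fathers give every embryo a wild-type copy, so recessive zygotic lethality should not interfere, and zygotic rescue would only narrow what we mean by a maternal effect. Forty-eight hours allows for slow hatchers. With 400 eggs per genotype, the binomial standard error of the difference is at most about 3.5 points, which is workable if the cages agree.

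The bw; st stock gives me more pause. It supplies the original third chromosome, but being isogenic also makes its females inbred across other chromosomes. Inbred mothers can lay eggs that hatch poorly, and outcrossed fathers will not repair defects in the egg itself. The alleles, meanwhile, had to be crossed to a balancer stock, so their X and second chromosomes may now be mixed, and crossing the two lines could restore further heterozygosity. The mutants may therefore be more vigorous mothers for unrelated reasons. As an illustration, if their background would give 95% hatching and the mutation lowers it to 75%, while the parent gives 78%, we would dismiss a real twenty-point effect. I do not know that this stock hatches poorly, but our rule would turn that possibility into a false negative.

Balancer siblings would match the background better but bring TM6 back. Crossing an allele stock to bw; st instead gives non-balancer daughters with one mutant and one parental third chromosome, and removes much of the potential inbreeding disadvantage. A dominant maternal effect could lower their hatching too, but that would show as a poor control.

I would change the control to those heterozygous daughters, keeping two genotypes and three cages each, and apply the ten-point rule only if they hatch well, around 90% or better. I am fairly confident this is the safer comparison, and it needs no extra cages.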